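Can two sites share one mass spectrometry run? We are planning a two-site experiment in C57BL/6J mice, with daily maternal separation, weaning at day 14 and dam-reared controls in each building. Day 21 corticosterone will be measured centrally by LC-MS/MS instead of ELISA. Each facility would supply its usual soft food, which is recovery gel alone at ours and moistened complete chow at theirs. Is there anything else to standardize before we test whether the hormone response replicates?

Standardize the weaning food, because your sites would be giving different treatments. Gel alone leaves these pups underweight with raised corticosterone at day 21, while moistened chow keeps both near control values. That difference is in the blood, so a shared instrument will faithfully measure what looks like a failed replication.

Match and report the product, formulation, amount, feeding window and chow access. Since you want to replicate a rise, use DietGel Recovery alone from day 14 at both sites, set humane endpoints for underweight pups, and describe the rise as diet-dependent.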